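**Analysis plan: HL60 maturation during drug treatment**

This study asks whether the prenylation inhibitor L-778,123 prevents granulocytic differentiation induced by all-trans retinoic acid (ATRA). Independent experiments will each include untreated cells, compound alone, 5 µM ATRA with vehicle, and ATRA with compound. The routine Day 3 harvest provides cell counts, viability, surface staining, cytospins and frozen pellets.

**Primary endpoint.** The decision will rest on ITGAM, ITGB2 and JAML mRNA. Sustained exposure to this compound suppresses both surface CD11b and nuclear segmentation in cells that are differentiating, so agreement between those measures cannot establish a block. Growth arrest cannot establish differentiation either, since the compound alone halts division.

**Calculation.** After verifying reference stability, we will subtract reference Ct from target Ct, subtract the corresponding untreated difference to obtain ΔΔCt, and report 2^(−ΔΔCt).

**Confirmation.** Duplicates of both ATRA arms will be washed into agent-free medium at 24 hours. On Day 3, we will compare their surface markers and respiratory burst with those of continuously exposed cells. Both features should develop after washout. Nuclei are expected to remain unlobulated and will be reported separately.

**Interpretation.** We will conclude that the program proceeds if the panel clearly exceeds untreated and compound-only levels and resembles the ATRA control. A block requires failed induction in viable cells. With no validated cutoff, partial responses will be weighed against variation between experiments. Transcripts alone will not support a claim of functional maturity.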